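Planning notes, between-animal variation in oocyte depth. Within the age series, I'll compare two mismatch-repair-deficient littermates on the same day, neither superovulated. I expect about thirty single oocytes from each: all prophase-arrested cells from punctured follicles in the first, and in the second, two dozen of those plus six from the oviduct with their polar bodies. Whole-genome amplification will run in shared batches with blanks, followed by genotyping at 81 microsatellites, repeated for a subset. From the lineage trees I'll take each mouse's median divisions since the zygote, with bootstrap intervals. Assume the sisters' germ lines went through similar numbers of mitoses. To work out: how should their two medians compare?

The two medians should be similar, with overlapping bootstrap intervals and a difference compatible with zero.

Depth reflects slippage accumulated during DNA replication, and the sisters share their age, repair defect and assumed mitotic history. Shared amplification batches should give them similar technical error.

Could the six oviduct oocytes shift the second mouse's value? They would need to carry a different mutation load, but no replication occurs between prophase arrest and ovulation. Meiosis I only partitions the existing chromosomes, and collecting the polar body retains the set that was expelled. They are also naturally ovulated cells from the same follicle pool. Even if all six read extremely high or low, they could move the median only three ranks among the other 24, to roughly the 38th or 62nd percentile of those cells.

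I'll pool all thirty for the second mouse and compare the medians as planned. A small gap will be read as sampling and genotyping scatter, giving a first same-age benchmark for differences across the age series.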